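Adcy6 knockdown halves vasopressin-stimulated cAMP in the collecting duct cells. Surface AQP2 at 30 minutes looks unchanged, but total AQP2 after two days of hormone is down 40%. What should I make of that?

Most likely, half the cAMP is enough for trafficking, while building up AQP2 needs a stronger or more sustained signal. Each readout has its own reserve, so the results are compatible, though they don't exclude a role for AC6 in trafficking. I'd check three things:

1. Measure surface AQP2 at 5, 10 and 30 minutes across 1 pM to 10 nM vasopressin, since a saturating dose or late reading can hide a defect. Normalize to total AQP2.
2. Measure Aqp2 mRNA at 24 hours. A fall suggests reduced transcription; if it's unchanged, test protein turnover with a cycloheximide chase.
3. Try rescuing total AQP2 with about 100 µM 8-CPT-cAMP, and confirm the loss with a second knockdown sequence to exclude off-target effects.

If trafficking holds up throughout, another cyclase may supply that cAMP pool, or the remaining AC6 might still saturate the local PKA.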